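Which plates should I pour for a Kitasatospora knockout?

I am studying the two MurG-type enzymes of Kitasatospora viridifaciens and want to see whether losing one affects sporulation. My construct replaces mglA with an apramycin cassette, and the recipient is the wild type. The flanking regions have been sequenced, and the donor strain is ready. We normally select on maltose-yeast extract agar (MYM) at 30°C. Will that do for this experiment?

The usual choice is MYM, and its flaw is that it can miss viable mutants that must switch to a backup wall enzyme. That matters when deleting murG in this species, where you should select on high-sucrose L-phase medium and transfer to MYM afterwards. You, however, are deleting mglA from the wild type, so MurG keeps working throughout. This deletion is readily recovered on MYM. Pour your normal plates, screen for apramycin-resistant colonies that have lost the backbone, and confirm by sensitive PCR that no intact mglA remains.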